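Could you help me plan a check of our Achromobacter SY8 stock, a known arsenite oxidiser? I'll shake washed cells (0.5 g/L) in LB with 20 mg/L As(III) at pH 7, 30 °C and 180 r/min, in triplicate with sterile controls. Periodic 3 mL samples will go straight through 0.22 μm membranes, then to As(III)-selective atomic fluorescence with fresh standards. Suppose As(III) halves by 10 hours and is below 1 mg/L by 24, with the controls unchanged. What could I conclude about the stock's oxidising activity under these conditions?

I'm measuring disappearance of dissolved As(III), so I need to ask what the inoculated flasks have that the sterile ones lack, besides an oxidase. The controls cover oxidation by air or fresh LB and losses to glass and membranes, but they contain no biomass. Could the arsenic simply leave with the filtered cells? Removing over 19 mg/L with 0.5 g/L of cells means about 38 mg/g, or roughly 10 mg/g even after fourfold growth. At pH 7, arsenite is mostly uncharged and binds cells weakly, and resistant bacteria export it. I'd expect retention to explain only a small share, with volatilisation or sulfide precipitation less plausible still in this aerated culture.

The medium also changes, because growth makes LB more alkaline and alters its organic content, so matrix effects needn't cancel against controls or fresh standards. But uncatalysed oxidation by oxygen remains slow over a day even at pH 8 to 9. Signal suppression would have to reach about 95%, which I can't credit after the large dilution that atomic fluorescence needs at these concentrations. Immediate filtration also stops cells from continuing the reaction while samples wait.

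With a known oxidiser, I'd conclude that your stock is active under these conditions, removing about 1 mg/L of As(III) per hour over the first 10 hours and more than 95% by 24 hours, with oxidation to As(V) by far the likeliest main route. That rate describes the growing culture, so I wouldn't convert it to a specific activity using the starting biomass. Total arsenic in the final filtrate would let you estimate the As(V) yield, but this stock check stands without it.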